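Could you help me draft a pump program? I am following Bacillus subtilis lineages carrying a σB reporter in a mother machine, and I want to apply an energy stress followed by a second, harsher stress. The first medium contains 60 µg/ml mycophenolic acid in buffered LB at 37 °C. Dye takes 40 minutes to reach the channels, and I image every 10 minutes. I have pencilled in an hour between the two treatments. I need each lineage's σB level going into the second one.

Energy stressors can differ about tenfold in how quickly they raise a σB reporter. Half-maximal signal takes around 20 minutes with 40 µM CCCP, whose response is transient, but around 190 minutes with your mycophenolic acid dose, whose response is sustained. Your one-hour gap would catch cells that had hardly begun responding, so extend it to several hours.

First, allow 10–12 hours of growth after loading stationary-phase cells. Record a 10-hour pilot with mycophenolic acid alone, and schedule the second stress once (mean signal − baseline)/(maximum − baseline) remains above roughly 0.9.

Seven hours is a reasonable placeholder, although it is extrapolated from one setup. Subtracting your tubing delay, switch pumps at −40 and +380 minutes for arrivals at 0 and +420. Average each lineage's frames from +370 to +410 and subtract its pre-stress baseline. If the population mean is still climbing there, move both the scoring and the challenge later.

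Run DMSO and ΔrsbP controls, track elongation, and exclude dying or crowded lineages using only frames taken before the challenge.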